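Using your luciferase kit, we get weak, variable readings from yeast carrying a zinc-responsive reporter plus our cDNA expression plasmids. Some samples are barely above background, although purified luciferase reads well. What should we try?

The likeliest cause is incomplete lysis, since your purified luciferase shows that the reagent and reader work. Split one culture and compare your current method with glass bead lysis, using five 30-second bursts with ice between. Harvest equal amounts of log-phase cells, normalize to protein, and read in white plates at a fixed time after adding substrate.

If that doesn't help, the reporter may be barely induced. A Zap1-driven promoter is mostly off in standard medium, so compare low-zinc and zinc-replete cultures. Also maintain selection for both plasmids, and include an empty vector to see whether your cDNAs lower the signal. A ZIP transporter, even an ER/Golgi one, may do so by raising cytosolic zinc. To check, see whether the cell-permeable chelator TPEN restores the signal.

A constitutive luciferase strain is the most useful control. Weak readings there point to extraction, while strong ones point to the reporter or its induction.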